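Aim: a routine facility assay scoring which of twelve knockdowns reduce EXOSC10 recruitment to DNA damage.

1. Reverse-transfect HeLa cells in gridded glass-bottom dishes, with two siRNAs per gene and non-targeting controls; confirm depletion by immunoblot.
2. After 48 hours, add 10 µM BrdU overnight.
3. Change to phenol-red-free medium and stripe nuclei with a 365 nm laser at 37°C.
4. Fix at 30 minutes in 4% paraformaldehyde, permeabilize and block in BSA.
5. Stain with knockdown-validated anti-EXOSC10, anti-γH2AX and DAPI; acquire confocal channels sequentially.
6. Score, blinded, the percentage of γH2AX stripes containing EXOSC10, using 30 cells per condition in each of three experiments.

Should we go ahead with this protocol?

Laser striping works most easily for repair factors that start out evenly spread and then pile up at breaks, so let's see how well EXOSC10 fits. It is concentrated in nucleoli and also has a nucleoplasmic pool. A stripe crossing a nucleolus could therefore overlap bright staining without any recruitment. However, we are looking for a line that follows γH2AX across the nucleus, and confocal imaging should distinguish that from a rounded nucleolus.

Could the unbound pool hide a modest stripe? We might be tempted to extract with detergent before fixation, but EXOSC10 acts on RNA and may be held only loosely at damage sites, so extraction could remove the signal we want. We should keep direct fixation, then, but we have not tested the assumption that enough protein reaches the track to be seen. With so much EXOSC10 in nucleoli, the supply elsewhere may be small, and exposures suited to nucleoli will make a weak line dimmer still. Our score needs clearly positive controls. If they hover at the detection limit, true hits will be hard to separate from noise.

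Localization alone cannot tell us whether this happens, since nucleolar proteins can exchange quickly. Here we have to rely on the limited experimental evidence available, which is qualitative: endogenous EXOSC10 stripes in HeLa cells are faint and easily undercounted, and they stand out once ribosomal RNA synthesis is inhibited and the protein moves into the nucleoplasm. A low dose of actinomycin D achieves this by acting mainly on polymerase I. A high dose defeats the purpose, because recruitment appears to need polymerase II.

We should go ahead only after adding 40 nM actinomycin D for one hour before irradiation, equally for knockdowns and controls, and maintained through the medium change. Since the drug intercalates into DNA, we should first check on unirradiated cells that it releases EXOSC10 while γH2AX stays low.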